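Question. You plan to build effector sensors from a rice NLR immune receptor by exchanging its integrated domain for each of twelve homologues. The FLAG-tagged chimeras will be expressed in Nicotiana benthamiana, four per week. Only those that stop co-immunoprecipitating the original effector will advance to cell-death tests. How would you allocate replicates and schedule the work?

Model answer. The schedule rests on a filter that records association with a whole receptor, although only one part has changed. When an outcome can arise in two ways, it persists after one fails. Bacteria engineered to insert phosphoserine at a stop codon, for instance, can yield plenty of full-length protein by inserting ordinary amino acids instead.

Here, the original effector can come down through the retained receptor, without detectably binding the new domain or triggering a response. All twelve chimeras share that backbone, so good sensors could be rejected in every replicate.

I would therefore drop the filter. In week one, I would include a domain-deleted receptor, made by joining the flanking domains, beside the wild type and chimeras. Replication should go first to cell-death assays of all twelve with the helper NLR, including no-effector and no-helper controls. Candidates advance to purified-domain binding tests if they respond to their intended effector and no longer to the original, even when its band remains.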